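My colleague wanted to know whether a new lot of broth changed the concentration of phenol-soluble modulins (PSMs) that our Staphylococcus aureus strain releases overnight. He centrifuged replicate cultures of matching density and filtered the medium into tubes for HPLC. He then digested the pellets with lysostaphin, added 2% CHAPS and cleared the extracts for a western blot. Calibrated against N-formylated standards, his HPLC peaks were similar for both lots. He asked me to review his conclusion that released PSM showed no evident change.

Seeing lysostaphin and CHAPS in a PSM experiment made me trace which liquid went onto the column. That treatment causes trouble when a cleared lysate is used to quantify the peptide associated with cells. It recovers less PSM than washing the cells intact, possibly because proteins or lipids from broken cells bind the peptides and take them out during centrifugation. Such an extract cannot be read as a cellular total.

Here, however, the HPLC samples were medium, separated from the cells before any enzyme was added. The material released by digestion never touched them, and the lysates went only to the blot. His question also concerns released peptide, so the medium is the right fraction to measure.

He can therefore finish the analysis as planned. He should convert each peak area using its own standard curve, account for any dilution or concentration, and report the amount per milliliter of medium with the variation among cultures. There is no reason to repeat the extraction or add a lysis control. I told him that his conclusion could stand as written.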